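A hasty reader of the pocket-finding program FTMap takes fewer than 16 probe clusters to mean that a site cannot bind drugs. That standard comes from soluble proteins. Many real pockets in membrane receptors score lower, probably because probes are divided among sites. A threshold can thus misclassify an entire category that it was never built for.

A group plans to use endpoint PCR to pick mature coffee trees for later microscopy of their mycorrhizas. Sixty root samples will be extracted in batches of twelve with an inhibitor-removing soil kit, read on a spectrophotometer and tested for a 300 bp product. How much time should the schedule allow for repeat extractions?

The answer depends on what counts as failure, and whether that is declared before the assay. An imported definition generates false failures wherever the material is atypical. Textbook absorbance ratios correspond to the 16 clusters, and coffee extracts to the receptor pockets, so the group could end up repeating nearly all sixty needlessly. Unlike pocket scores, however, these ratios are no guide even to rank.

On the small evidence available, kit extracts amplify at A260/280 near 1.1 and A260/230 near 0.3, while CTAB extracts scoring slightly higher can fail. No repeats should be booked for ratios alone.

Dilute the first twelve to a nominal 20 ng/µL, inflated readings notwithstanding, and amplify 2 µL in 25 µL with a no-template control. Retry blank samples with more template, less template and spiked DNA, then budget repeats from the fraction still unresolved.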